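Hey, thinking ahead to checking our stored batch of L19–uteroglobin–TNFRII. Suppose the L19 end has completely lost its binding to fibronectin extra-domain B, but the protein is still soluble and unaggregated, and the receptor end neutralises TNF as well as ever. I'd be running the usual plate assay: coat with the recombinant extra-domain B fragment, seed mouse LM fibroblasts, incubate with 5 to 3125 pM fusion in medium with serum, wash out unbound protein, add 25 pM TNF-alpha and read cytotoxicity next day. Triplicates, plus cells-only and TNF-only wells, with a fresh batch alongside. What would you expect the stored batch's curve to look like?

Let's follow the protein through the wash. TNF arrives afterwards, so a working receptor protects the cells only if something has held it in the well. Suppose we wrongly passed the stored batch while the cells-only, TNF-only and fresh-batch wells all looked right. The step those controls couldn't see would be retention independent of L19.

First, we could have leftover liquid or nonspecific sticking. At 3125 pM, we would need roughly 1% retained to match 25 pM TNF, assuming equal volumes. At 125 pM, we would need about 20%. Even leaving 5% of the liquid each time, aspiration and two rinses reduce the top dose to roughly 0.4 pM. Serum competes for the plastic, and our protein is unaggregated, so adsorption should also be small. At most, we might notice it at the highest dose.

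Could the cells anchor it instead? Fibroblasts deposit fibronectin, but a dead L19 can't bind their extra-domain B either. Uteroglobin may have some fibronectin affinity of its own, but we are at low nanomolar concentrations or below, with soluble serum fibronectin competing and a wash to follow. That is unlikely to imitate tight, bivalent L19 binding.

So we expect an essentially flat curve, with cytotoxicity near the TNF-only level across 5 to 3125 pM, and perhaps slight protection at the very top. The fresh batch should give dose-dependent protection towards the cells-only level. The assay would correctly fail the stored batch, although we would need a no-wash neutralisation run to show which end had failed.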